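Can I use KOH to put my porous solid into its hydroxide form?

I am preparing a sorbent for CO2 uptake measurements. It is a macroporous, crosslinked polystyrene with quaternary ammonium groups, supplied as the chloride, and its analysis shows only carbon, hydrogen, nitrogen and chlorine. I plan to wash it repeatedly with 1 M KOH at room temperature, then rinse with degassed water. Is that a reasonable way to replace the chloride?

Yes, go ahead. Strong base is a concern when it can strip metal out of a solid. With the framework Co2Cl2(bbta), KOH can generate Co(OH)2, so three day-long soaks in room-temperature 1 M ammonia, at 1 mL per mg, are preferred. Labs differ on that, and anyone making that framework should check its purity by diffraction.

Your polymer contains no metal, so it has none to lose as an insoluble hydroxide. Wash with KOH until chloride stops coming off, rinse until the water is nearly neutral, and protect the product from atmospheric CO2.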